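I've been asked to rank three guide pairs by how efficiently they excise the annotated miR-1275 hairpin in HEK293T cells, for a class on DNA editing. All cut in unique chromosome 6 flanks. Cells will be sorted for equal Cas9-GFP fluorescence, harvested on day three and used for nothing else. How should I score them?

Uneven transfection would be the usual worry, but sorting takes care of that. I do notice that this gene's product is short enough to match other places, and deleting one source leaves any others running. Indeed, miR-1275 matches transcribed ribosomal repeats largely missing from older assemblies. Laboratories disagree on whether those yield mature RNA, so anyone claiming its loss should search a complete assembly and measure it.

My ranking, though, concerns only the removal of DNA between unique cut sites. However much RNA the repeats make, they cannot change that fraction. Ordinary genotyping will do. I'll run digital PCR across each deletion junction, normalise to an uncut site nearby, and rank the pairs by the fraction of alleles deleted.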